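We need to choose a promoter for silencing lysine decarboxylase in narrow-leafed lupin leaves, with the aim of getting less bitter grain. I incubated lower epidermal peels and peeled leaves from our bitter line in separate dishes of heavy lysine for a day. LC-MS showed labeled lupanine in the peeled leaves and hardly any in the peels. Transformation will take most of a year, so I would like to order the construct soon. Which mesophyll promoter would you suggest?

Readings like yours arise from what a tissue both makes and retains in the dish. Lupin peels can lose almost their whole alkaloid pool within hours, which hides their synthesis. Your peeled leaves also still carry the upper epidermis. A mesophyll promoter could therefore miss the producing cells, so hold the order.

First compare unlabeled lupanine in fresh and incubated peels. Then repeat the labeling with whole detached leaves, feeding 5 mM ¹³C₆,¹⁵N₂-L-lysine through the petiole and giving controls unlabeled lysine. Collect three or more leaves at each of 0, 6, 10, 18 and 24 hours. Peel only on collection, and freeze both fractions immediately. For a mesophyll sample, freeze some remainder on a slide, upper side down, and scrape the exposed face.

Look for the fraction that leads in both normalized labeled lupanine and percent labeling, 100 × labeled / (labeled + unlabeled), without simply holding more labeled lysine. Since fast import could mimic synthesis, confirm with lysine decarboxylase qPCR on fresh fractions.

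I expect you will need a promoter active in epidermis, but evidence across cultivars is thin, so let your own line decide.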